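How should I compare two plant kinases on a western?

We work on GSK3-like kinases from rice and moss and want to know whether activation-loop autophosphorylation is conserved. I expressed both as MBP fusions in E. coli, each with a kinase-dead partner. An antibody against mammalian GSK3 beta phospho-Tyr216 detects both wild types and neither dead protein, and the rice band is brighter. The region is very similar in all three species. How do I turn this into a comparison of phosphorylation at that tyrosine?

First establish whether the antibody reports that tyrosine in each protein. Your dead controls have lost every autophosphorylation site, so they would be blank whichever phosphotyrosine it recognized. Similarity is no guarantee: an antibody to HIPK2 phospho-Tyr361, used for the corresponding Tyr321 of DYRK1A, still reacts with bacterially produced DYRK1A lacking that tyrosine. That observation is qualitative and doesn't predict your antibody's behavior, so test it directly.

1. Change the loop tyrosine to phenylalanine in both kinases. This is the essential addition. Express each mutant with its wild-type and dead partners under the same conditions, and run them together.

2. Probe matching blots with your antibody, any alternatives, a general phosphotyrosine antibody and anti-MBP. Choose reagents by how they perform on these lanes, whatever the catalog says.

3. Using unsaturated images and matched loading, calculate (phospho-signal minus dead-lane signal) divided by MBP signal. Leave out the ratio if MBP is close to background.

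4. If a phenylalanine mutant still reacts, treat the antibody as not site-specific for that kinase. Don't subtract its value from wild type to obtain occupancy, because changing the loop can change phosphorylation at the other sites.

5. If it no longer reacts, inspect its general phosphotyrosine signal. Remaining phosphorylation supports specificity for the loop. Without any, the mutant could just be inactive.

6. Where the controls leave doubt, have the site mapped by tandem mass spectrometry, since your conservation question depends on the exact residue.

Be careful with the brighter rice band even after normalization. The orthologs may offer different sets of tyrosines, so brightness need not reflect loop phosphorylation. Validation in bacteria also won't automatically carry over to plant cells, where other kinases may contribute.

What you can say today, given equal loading, is that both proteins fold into active kinases and autophosphorylate on tyrosine. Specify the antibody, explain that the western does not locate the phosphate, and cite any independent mapping as separate evidence.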